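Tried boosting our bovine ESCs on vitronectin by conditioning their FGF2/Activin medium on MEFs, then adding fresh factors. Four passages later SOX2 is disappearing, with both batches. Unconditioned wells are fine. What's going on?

My best bet is Wnt secreted by the MEFs. Bovine ESCs can manage without a Wnt inhibitor on vitronectin, but still tend to differentiate under canonical Wnt signalling, and FGF2/Activin alone does nothing to block it. The simplest fix is to drop the conditioning and expand your healthy wells.

The need for an inhibitor varies between labs, so check the cause before conditioning again. Split healthy cells into unconditioned medium, conditioned medium and unconditioned medium plus the Wnt activator CHIR99021 (3 µM), each with or without 2.5 µM IWR-1, then compare SOX2 and OCT4 over four or five passages. If CHIR99021 mimics conditioning and IWR-1 protects against both, Wnt is implicated. Don't substitute IWP-2, which blocks Wnt secretion but leaves Wnt already in the medium active.

If IWR-1 doesn't help, try 100 nM LDN-193189 for feeder-derived BMP activity, or dilute 1:1 with fresh medium in case nutrients are depleted. Discard the cultures losing SOX2, as they are unlikely to recover cleanly.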